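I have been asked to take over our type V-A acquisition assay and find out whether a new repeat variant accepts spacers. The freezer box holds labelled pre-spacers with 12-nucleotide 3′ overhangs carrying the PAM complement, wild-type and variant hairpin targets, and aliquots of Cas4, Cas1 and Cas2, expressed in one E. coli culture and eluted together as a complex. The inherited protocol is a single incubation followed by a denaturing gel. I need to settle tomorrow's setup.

The usual approach is to put everything in one tube, and its flaw appears when type V-A proteins have been purified separately. Cas1 can then switch off Cas4, so long overhangs go untrimmed unless micromolar Cas4 gets to them first. My proteins, though, were co-expressed and co-purified, and that form supports integration of untrimmed pre-spacers. I can follow the inherited protocol.

I will check for all three subunits by SDS-PAGE and make fresh buffer with 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20. I will combine the complex with 10 nM pre-spacer and 150 nM hairpin, incubate for 30 minutes at 30 °C, and stop with EDTA and proteinase K.

The wild-type target and a protein-free lane will run beside the variant, and a pre-trimmed substrate will confirm that the integrase is active. Product bands will tell me whether the variant accepts spacers. Any statement about orientation or PAM removal will have to wait for junction sequencing.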